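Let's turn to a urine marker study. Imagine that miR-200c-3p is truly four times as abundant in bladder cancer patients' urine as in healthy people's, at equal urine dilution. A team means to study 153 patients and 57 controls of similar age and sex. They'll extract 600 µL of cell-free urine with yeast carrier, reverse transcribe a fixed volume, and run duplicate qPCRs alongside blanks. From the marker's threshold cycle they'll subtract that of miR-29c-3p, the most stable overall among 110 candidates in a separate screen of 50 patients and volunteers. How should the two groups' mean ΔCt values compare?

Let's begin with what a threshold cycle responds to, which is the number of amplifiable copies reaching the well. With near-doubling each cycle, four times as much marker crosses threshold two cycles earlier. Urine dilution, extraction recovery and inhibitors also move that number, but they should move miR-29c-3p similarly, so subtraction largely removes them.

What could hide the difference? The reference might itself rise in patients, through tumour shedding or bleeding. A twofold rise would cost us one cycle, and a fourfold rise would erase the signal. Stability rankings are often relative to other microRNAs, so they can miss a shift shared by all of them. Still, this reference was chosen from 110 candidates in a separate screen containing both patients and volunteers, and nothing given suggests a group difference that large. We can check by comparing its raw Ct between groups, allowing for urine concentration.

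Could something else supply the signal? Yeast has no miR-200c, and the same carrier goes into every sample, while the blanks check for reagent background. Very dilute samples could approach the detection limit and compress the difference, but a reference that performed well in urine and a readily detected epithelial microRNA make that unlikely to dominate. If the marker weren't raised at all, we would expect similar mean ΔCt values in both groups.

So we should expect the patients' mean ΔCt to be about two cycles lower than the controls', giving a ΔΔCt near −2 and a relative abundance near four. Strictly, that corresponds to a fourfold difference in geometric means, and individual values may overlap considerably.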